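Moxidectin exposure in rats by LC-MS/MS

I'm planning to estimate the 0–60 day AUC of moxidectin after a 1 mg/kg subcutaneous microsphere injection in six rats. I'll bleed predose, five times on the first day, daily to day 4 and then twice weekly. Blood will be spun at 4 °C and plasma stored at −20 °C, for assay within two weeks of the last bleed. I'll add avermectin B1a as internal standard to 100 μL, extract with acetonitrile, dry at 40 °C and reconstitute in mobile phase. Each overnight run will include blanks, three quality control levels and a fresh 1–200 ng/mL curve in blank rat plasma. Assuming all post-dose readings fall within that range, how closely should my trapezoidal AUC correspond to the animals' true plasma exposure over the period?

Let's follow the drug from the blood tube onwards. Moxidectin is very lipophilic, so we might lose some to plastic, but plasma proteins and lipoproteins keep it in solution through the cold spin and storage. Acetonitrile strips it from those carriers and dissolves it well. It is not volatile at 40 °C, and an organic-rich mobile phase should recover it from the tube wall. Avermectin B1a is not a perfect mimic, but our plasma calibrators undergo the same steps, so consistent losses cancel.

What those fresh calibrators don't share is time in the freezer, up to about 74 days for our earliest samples. To lower the AUC by 15%, we would need about that much degradation across the samples that contribute most. Moxidectin can be degraded by strong acid, base or prolonged light, but it is a persistent molecule that plasma enzymes do not readily attack. Dark storage at −20 °C, a thaw or two and a night in the autosampler should cost little. Quality controls frozen with the first samples would document that.

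Finally, could we miss a peak? Five first-day bleeds and daily sampling cover the initial burst. Later, slow release and slow elimination smooth the curve, so gaps of three or four days should introduce only small interpolation errors.

We should therefore expect the trapezoidal AUC to track each rat's true 0–60 day total plasma exposure closely, roughly within 10–15%, with calibration accuracy the main limit. The plan is sound as it stands.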